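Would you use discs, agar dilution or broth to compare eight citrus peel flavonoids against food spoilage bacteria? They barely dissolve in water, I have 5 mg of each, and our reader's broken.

I'd use broth microdilution, read by eye with resazurin, which needs no reader and little compound.

- Dissolve each at 25.6 mg/mL in DMSO and test twofold from 256 µg/mL in 100 µL wells, at 1% DMSO and 5 × 10⁵ CFU/mL. Each series uses about 50 µg.
- Incubate at each organism's preferred temperature until controls grow, add 20 µL of 0.015% resazurin, and read once they turn pink. The lowest concentration staying blue is the MIC.
- Include solvent, antibiotic and bacteria-free compound controls, and repeat three times. Note any precipitation, and report inactives as above the highest soluble concentration.

Agar dilution in 24-well plates is a good fallback if colour or precipitate obscures the endpoint. Skip discs, since poorly soluble compounds barely diffuse and would look falsely inactive.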